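To learn whether a yeast mutation dissolves protein aggregates, researchers halt protein synthesis and watch the soluble fraction. But aggregates keep capturing protein, so extra release may give only a flat line where there would have been a decline.

Immunologists assess migration by counting macrophages in an inflamed mouse abdomen. Sluggish cells can reach ordinary numbers, perhaps because slower arrival is matched by slower departure. In both cases, one reading has to speak for two opposing processes.

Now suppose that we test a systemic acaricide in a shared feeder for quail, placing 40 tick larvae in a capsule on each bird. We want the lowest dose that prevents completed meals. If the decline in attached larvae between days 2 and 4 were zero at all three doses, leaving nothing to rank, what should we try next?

Again we have a balance, and zero change can hide plenty of traffic. Attached larvae are our soluble protein or our macrophages. Newly visible feeders add to them, fed ones leave, and corpses linger. On mice this inflates efficacy. We should suspect it in quail before declaring every dose perfect and testing lower ones.

Repeat those doses and catch what falls. Cage birds separately over water trays, collecting twice daily until feeding stops. Replete larvae beneath a bird with steady counts would confirm the problem. Rank doses by the reduction in replete larvae per bird against concurrent controls, then by nymphs produced. Measure each bird's plasma drug too, because one reluctant eater could supply all of a group's survivors.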